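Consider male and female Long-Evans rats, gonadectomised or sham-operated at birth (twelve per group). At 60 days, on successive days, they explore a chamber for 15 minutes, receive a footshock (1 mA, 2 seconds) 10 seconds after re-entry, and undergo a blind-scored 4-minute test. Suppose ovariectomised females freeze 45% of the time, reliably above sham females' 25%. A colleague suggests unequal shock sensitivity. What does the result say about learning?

A shock delivered ten seconds after entry normally produces little conditioning in an unfamiliar chamber. Freezing here should therefore depend largely on remembering the earlier exploration, retrieving that memory quickly and associating it with the shock.

Unequal sensitivity is a reasonable concern because gonadal hormones can influence pain responses. However, flinch and jump thresholds are roughly a few tenths of a milliamp, so 1 mA for two seconds should be strongly aversive to both groups. Being above threshold does not guarantee identical experience, but ovariectomy would have to make the shock substantially more effective to raise freezing from 25% to 45%. Hormonal shifts in shock sensitivity are generally modest, and intact females already tend to be more sensitive than males while often freezing less. Sensitivity is thus an unlikely main explanation, and comparing the activity bursts during the shock would provide a simple check.

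The result supports stronger learned contextual fear after neonatal ovariectomy, suggesting that the ovaries normally restrain its acquisition or expression. It does not establish better learning in general, identify which memory stage changes, or distinguish developmental from adult hormone effects.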